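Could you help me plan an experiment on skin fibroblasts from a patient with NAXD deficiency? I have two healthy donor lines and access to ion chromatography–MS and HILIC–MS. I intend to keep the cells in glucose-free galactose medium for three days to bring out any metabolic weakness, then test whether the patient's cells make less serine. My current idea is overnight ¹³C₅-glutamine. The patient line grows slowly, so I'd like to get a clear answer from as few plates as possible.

Spend your first plates testing a brief [U-¹³C₆]glucose pulse. Glutamine can reveal a block, but it may leave the precursor, 3-phosphoglycerate (3-PG), too lightly labeled for a clear comparison. Glucose added for minutes can label that precursor well and expose a defect that growth on glucose would hide. This is established in NAXD knockout HAP1 cells and not in fibroblasts, so validate it as follows.

1. Seed more of the slower line, aiming for equal numbers at harvest. The next day, rinse with warm PBS and switch to glucose-free DMEM supplemented with 25 mM galactose, 4 mM glutamine and 10% nondialyzed fetal bovine serum.
2. Wait about 72 hours, then add tracer without changing the medium. Use a small dose pilot to choose the amount.
3. Collect every line without a pulse, at 10 minutes and at 30 minutes. Protect the unpulsed wells when you economize, because they show what the cells were like before glucose arrived.
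4. Rinse with warm 100 mM HEPES for ion chromatography or PBS for HILIC, and extract in 4:1 methanol/water at −20 °C.
5. Quantify 3-PG and phosphoserine by ion chromatography–MS and serine by HILIC–MS. Record pool sizes, correct the isotopologues for natural abundance, and express M+3 as a fraction of M+0 through M+3 combined.

Two things decide whether you can use the result. First, 3-PG must label well and equally in patient and donor cells. If it doesn't, change the dose or timing. Second, product labeling must agree with the unpulsed pools. For a block, that means less labeling in the line that starts with raised 3-PG and depleted phosphoserine. If those differences fade or disagree with the labeling, shorten the pulse or use your glutamine plan.

Once both conditions are met, commit your remaining plates to the pulse.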